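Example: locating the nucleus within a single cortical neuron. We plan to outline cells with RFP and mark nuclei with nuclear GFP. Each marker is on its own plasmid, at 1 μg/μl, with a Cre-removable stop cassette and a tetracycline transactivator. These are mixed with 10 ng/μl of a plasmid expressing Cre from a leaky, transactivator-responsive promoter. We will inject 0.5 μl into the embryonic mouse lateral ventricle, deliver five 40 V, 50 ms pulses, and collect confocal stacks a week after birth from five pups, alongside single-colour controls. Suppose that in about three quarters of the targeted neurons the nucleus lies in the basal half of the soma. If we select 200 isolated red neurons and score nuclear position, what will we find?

Electroporation drives many plasmid copies into each affected progenitor along the ventricle, so two plasmids mixed at 1 μg/μl usually enter the same cells. Sparse labelling comes from the Cre plasmid, which is a hundred times more dilute and only weakly expressed. In the few cells where it leaks enough, Cre removes a stop cassette, the transactivator appears, and feedback raises Cre production sharply.

Could red and green end up in different neurons because they are on separate plasmids? That would require largely independent delivery or activation. Here both reporters are abundant, and the same amplified pool of Cre acts on both within a cell. Most red neurons will therefore have a green nucleus. The occasional cell without one cannot be scored, but there is no reason for that loss to favour a nuclear position.

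We should be able to score the great majority of the 200 neurons and find a basal nucleus in about three quarters. That is roughly 150 if all are scorable, give or take about a dozen from sampling.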